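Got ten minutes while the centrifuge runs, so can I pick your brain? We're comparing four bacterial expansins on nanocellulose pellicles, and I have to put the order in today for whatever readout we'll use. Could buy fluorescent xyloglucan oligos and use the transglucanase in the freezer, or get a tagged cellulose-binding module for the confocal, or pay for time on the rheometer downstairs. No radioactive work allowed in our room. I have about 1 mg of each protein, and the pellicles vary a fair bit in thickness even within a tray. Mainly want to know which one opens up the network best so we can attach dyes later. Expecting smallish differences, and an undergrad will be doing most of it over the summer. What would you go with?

I'd buy the fluorescent oligos, since they measure attachment directly and suit an undergrad. First check that your transglucanase uses cellulose as a donor, as horsetail HTG does, because ordinary XET barely will.

1. Punch small discs and compare all four proteins within each pellicle, using at least six pellicles.
2. Start with 50 µg/ml expansin in 200 µl, which gives 100 discs per protein. Keep BSA in every reaction to block nonspecific effects, and include no-expansin and no-transglucanase controls.
3. Try pH 4.5 first, because EXLX1 barely stimulates HTG at HTG's optimum of 5.5. Your proteins may differ, so pilot pH 4.5, 5.5, 6 and 6.8 with and without each.
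4. Incubate with enzyme and about 5 µM oligo, then wash until the washes are blank.
5. Dry and weigh the discs, digest with cellulase, and read fluorescence per milligram to correct for thickness.

If your enzyme is unsuitable, order the binding module and measure its depletion from solution in a plate reader. Skip rheometry, where thickness variation would swamp small differences.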